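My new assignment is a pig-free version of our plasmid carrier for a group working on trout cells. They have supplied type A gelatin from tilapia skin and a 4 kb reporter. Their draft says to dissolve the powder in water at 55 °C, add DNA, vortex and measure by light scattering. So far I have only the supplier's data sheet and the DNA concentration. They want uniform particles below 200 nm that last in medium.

I should cool the dissolved gelatin before any plasmid goes in. Followed literally, the draft mixes at 55 °C, which with porcine gelatin means uneven particles of at least double the size. My normal mixing temperature would be 37 °C.

Tight packing may depend on gelatin's helices, though that is unproven. Fish gelatin generally loses those at lower temperatures, so I cannot simply borrow the porcine setting. I will equilibrate both solutions at 23 or 37 °C, include a 55 °C reference, and compare diameter and polydispersity.

For each sample, I will add one volume of 100 µg/mL DNA to one volume of gelatin and vortex flat out for a minute. At the best temperature, I will try 2–10 mg/mL gelatin, read zeta potentials and pick a measured point just clear of neutrality, since neutral particles clump.

Only then will I bring back the heat, alternating 30 minutes at 55 °C with 5 minutes at 0 °C four times in place of a crosslinker. Particle counts before and after four hours in medium will tell me whether that protects this gelatin too.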